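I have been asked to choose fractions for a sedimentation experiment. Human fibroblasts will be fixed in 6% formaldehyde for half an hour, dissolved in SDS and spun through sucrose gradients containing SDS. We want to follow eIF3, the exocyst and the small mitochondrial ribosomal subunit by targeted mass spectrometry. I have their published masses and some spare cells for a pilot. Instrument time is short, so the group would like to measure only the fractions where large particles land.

My first thought is to rank the particles by mass, but what actually enters the gradient? After SDS, only covalently joined subunits still travel together, in a centrifuge just as on a sizing column.

Fixation generally holds eIF3 and the exocyst. The 28S subunit sits in the mitochondrial matrix, however, and even this heavy dose can leave its proteins unlinked, as it can most of matrix-facing Complex I. I should expect 28S proteins near the top, as monomers of tens of kilodaltons. Measuring only deeper fractions would miss them.

So I need evidence of linking for each compartment before choosing fractions.

1. I will titrate formaldehyde by immunoblot, aiming for tubulin mostly above dimers and GAPDH mostly at or below tetramers. Those speak only for the cytosol, so the essential addition is a 28S protein.
2. I will extract in 4% SDS at 37 °C or below and separate in 0.2% SDS, warm enough to keep it dissolved. Reversal at 95 °C waits until fractions are collected.
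3. I will calibrate with standards in the same detergent, since unfolding alters sedimentation, and measure the whole pilot gradient.
4. I will divide each peak's approximate apparent mass by its monomer mass. Values near one throughout a complex suggest that it came apart. Pelleted material and ratios of about two or less will not count as evidence of interaction.
5. I will take the median pairwise Pearson correlation of subunit profiles and read it alongside position, because similar monomers travel together too.
6. I will run an unfixed, native gradient. If 28S is intact only there, it was probably underlinked, and I will use the native fractions.

The matrix warning rests on few complexes, and poor access has not been separated from poor chemistry. Another dose or an NHS-diazirine might help, but I cannot promise that. The pilot will decide what we collect.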